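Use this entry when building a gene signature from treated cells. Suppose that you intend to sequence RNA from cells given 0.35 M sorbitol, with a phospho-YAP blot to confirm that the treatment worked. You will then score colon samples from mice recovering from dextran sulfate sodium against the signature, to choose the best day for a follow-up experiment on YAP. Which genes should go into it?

Correct the treatment before selecting genes, because both the signature and your chosen day depend on it. Early in recovery, colonic contents gain about 100 mOsm/kg. At roughly 1 mM sorbitol per mOsm/kg, that calls for 0.1 M, and your dose is three and a half times as high.

You could end up scoring a different response. YAP phosphorylation climbs in HEK293T cells at 0.4 M. At 0.1 M, it falls through OXSR1 within 20 minutes in HeLa cells, and target gene expression rises in HEK293T cells.

Reports from different labs are mixed, so test your line before sequencing. Apply 0, 0.1, 0.2 and 0.4 M for 20 minutes without varying serum or density, measure phospho-S127 relative to total YAP, and assay CTGF and CYR61.

Osmolality remains unproven as YAP's trigger in the colon, so read a high tissue score as resemblance only. Build the signature from genes that differ between 0.1 M and untreated cells, and use that set to pick the day.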